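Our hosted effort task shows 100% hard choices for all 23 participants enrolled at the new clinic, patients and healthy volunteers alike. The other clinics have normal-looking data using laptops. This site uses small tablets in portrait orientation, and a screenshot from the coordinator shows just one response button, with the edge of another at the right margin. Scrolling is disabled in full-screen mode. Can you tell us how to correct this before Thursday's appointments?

The layout is almost certainly too wide for portrait tablets, pushing the easy button off screen so that participants can only choose hard. Ask the coordinator to confirm that the visible button is the hard option, then rotate a tablet and reload.

The safest fix for Thursday is to use laptops, matching the other clinics. Otherwise, lock the tablets in landscape, provided both buttons fit fully. For a lasting fix, replace fixed pixel widths with a flexible container, give each button about 45% of its width, and set the viewport meta tag to "width=device-width, initial-scale=1". Keep the buttons equal in size and side by side. Enabling scrolling would still favour the visible option.

By Wednesday, have the coordinator run the live task on the actual devices in full screen, choose each option several times, and confirm that both are logged correctly. If easy taps still record as hard, check the touch handler and response coding, and use laptops meanwhile. Adding a practice trial that requires each button will catch any recurrence.

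Treat the 23 participants' choices as invalid, since no analysis can recover preferences they couldn't express. Keep the files, document the deviation, and ask your ethics committee about retesting or replacement. If the effort itself involves tapping, check that tablets and laptops are comparable before pooling future data.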